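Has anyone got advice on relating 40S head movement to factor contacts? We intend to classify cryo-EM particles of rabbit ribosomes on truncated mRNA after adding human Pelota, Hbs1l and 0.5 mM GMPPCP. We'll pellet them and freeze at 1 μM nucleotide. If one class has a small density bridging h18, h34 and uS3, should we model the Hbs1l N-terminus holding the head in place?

That site, the latch, can contain GMPPCP-like density in exactly this kind of sample, even at a nominal 1 μM, though the evidence goes no further than anecdote. The N-terminal contact assigned in yeast is absent from these mammalian maps.

Inventory your reagents by their top concentrations, which puts GMPPCP at 0.5 mM. Place Pelota's β3′-β4′ loop, then test the nucleotide in the compact bridge before any flexible domain. If it matches, call it a probable reconstitution artifact, quote that concentration, and don't use it to explain head movement.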